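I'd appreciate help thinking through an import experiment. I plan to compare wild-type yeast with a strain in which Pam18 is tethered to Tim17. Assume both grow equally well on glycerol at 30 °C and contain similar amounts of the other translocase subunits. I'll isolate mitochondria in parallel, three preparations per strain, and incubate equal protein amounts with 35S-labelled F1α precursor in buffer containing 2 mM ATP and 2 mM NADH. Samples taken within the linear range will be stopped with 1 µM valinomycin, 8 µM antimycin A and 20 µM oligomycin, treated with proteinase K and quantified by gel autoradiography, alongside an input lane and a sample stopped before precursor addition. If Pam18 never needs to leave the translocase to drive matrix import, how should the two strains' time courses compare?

The reagent I'd look at hardest is your stop mix. It collapses the membrane potential and blocks new presequence entry, but it leaves ATP available, so the motor can finish pulling in chains already engaged. That could hide a slow motor if much of the signal came from stalled chains completing after the stop. However, transit is normally short relative to a time course of minutes, so this should add only a small offset, especially if you chill promptly. The ethanol carrying the inhibitors arrives only at the stop and affects both strains alike.

Proteinase K could also digest imported protein in damaged mitochondria, making a more fragile strain look import-deficient. Equal growth on glycerol and parallel isolation give little reason to expect that, and your pre-stopped sample will reveal any protease-resistant precursor that was never imported.

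If Pam18 never needs to leave, the time courses should essentially overlap. Protected, mature F1α should accumulate linearly with the same slope in both strains, with almost none in the pre-stopped sample. Provided the fusion is intact and is the only source of Pam18, that would show that its departure is unnecessary for normal F1α import under these conditions.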